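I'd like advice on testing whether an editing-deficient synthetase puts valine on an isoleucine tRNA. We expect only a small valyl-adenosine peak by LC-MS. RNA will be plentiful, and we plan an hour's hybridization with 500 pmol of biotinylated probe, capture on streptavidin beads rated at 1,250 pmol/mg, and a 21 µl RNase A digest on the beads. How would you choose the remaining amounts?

Hunting a trace product invites you to drive the first step as far as it will go. But a step taken to its extreme can spoil the one after it. In the enzymatic synthesis of the peptide lactazole, completing dehydration before ring closure removes an extra water and leaves little correct product, probably because a slow side reaction gets its chance.

For you, the step open to overdriving is capture, and the one that suffers is release. A large pellet could push your minor peak below detection, making the mutant seem accurate.

Once beads cover the probe, adding more to this small digest is costly: doubling them can sacrifice roughly three fifths of the signal, probably by impairing digestion. Use 0.5 mg, which provides 25% spare capacity. That is a starting point, so check half and twice as much on one preparation. Get your sensitivity from RNA, beginning at 250 µg and moving to 500 µg if needed, then hold both amounts constant for mutant and wild type.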